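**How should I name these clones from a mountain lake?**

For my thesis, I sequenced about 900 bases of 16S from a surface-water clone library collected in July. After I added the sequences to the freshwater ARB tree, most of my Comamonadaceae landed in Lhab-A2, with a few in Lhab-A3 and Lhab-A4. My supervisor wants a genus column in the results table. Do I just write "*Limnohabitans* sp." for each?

Those labels aren't enough to fill the column. Lhab-A2 seems to be two lineages under one name: LimD, which belongs to *Limnohabitans*, and a group related to *Polaromonas*. The first is found mainly in oligotrophic to mesotrophic lakes, and the second mostly in snow, ice and arctic streams. A mountain lake can hold both, so habitat won't settle it.

The essential move is to realign the references as well as your clones. With so few bases separating the genera, minor faults in a curated alignment can produce a misleading group. Bootstraps simply resample those faults.

Start by exporting a broad spread of references from all three tribes. Bring in nearly complete sequences from cultured members of all the surrounding genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, so that mislabelled references can find their real relatives. Take out the gaps and align the whole collection, clones included, in MAFFT. Correcting the whole alignment by predicted helices also works.

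Next, run model selection and make both maximum likelihood and Bayesian trees. Make them again from the original alignment, and again with everything shortened to your 900-base region. Believe the realigned groups that are supported whether the sequences are long or short. Check whether each tribe stays intact and, if it doesn't, which piece holds your clones.

Then look for the R-BT065 and Rho-BAL47 probe targets, provided your sequences span them. The *Limnohabitans* side of Lhab-A2 carries both, and the *Polaromonas* side lacks both. Don't reject your Lhab-A3 clones for lacking R-BT065, as that is normal for this *Limnohabitans* lineage (LimA).

Finally, write a genus where the stable placement and available signatures agree. Elsewhere, write Comamonadaceae plus the tribe. Do that for Lhab-A4 too, since its genus is unsettled. Mention in your thesis that LimD was defined without cultured strains.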